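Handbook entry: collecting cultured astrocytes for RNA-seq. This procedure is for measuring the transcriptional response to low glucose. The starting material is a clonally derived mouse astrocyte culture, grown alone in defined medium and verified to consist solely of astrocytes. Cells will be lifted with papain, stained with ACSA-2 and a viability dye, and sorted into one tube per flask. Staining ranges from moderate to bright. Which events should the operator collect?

Collect the entire ACSA-2-positive population.

1. Confirm the culture's identity in its records, because the source determines the gate. In sorts from papain-digested adult mouse brain, including intermediate events raises neuronal and endothelial markers, so only high cells are taken. These flasks contain neither neurons nor endothelium to supply that RNA.
2. Gate live singlets to remove dead cells and clumps.
3. Set the positive boundary against a negative staining control, since narrowing it further would only discard astrocytes.
4. Apply that boundary to every flask so that samples are comparable, and sequence the moderate and bright cells together.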